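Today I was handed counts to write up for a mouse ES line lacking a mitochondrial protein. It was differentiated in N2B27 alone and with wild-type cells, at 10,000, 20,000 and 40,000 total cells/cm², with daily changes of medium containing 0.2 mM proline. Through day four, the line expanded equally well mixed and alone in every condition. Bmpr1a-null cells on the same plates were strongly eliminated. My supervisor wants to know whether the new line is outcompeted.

The usual reading is that equal expansion means no competition, which can mislead when wells are crowded. Dense cultures probably exhaust the L-proline needed to repress the losers' protective stress response. Labs report mixed results on density, so it is worth checking in each experiment.

These plates, though, already cover sparse seeding with fresh proline daily, and the known loser was removed. Competition was working. I will calculate 1 − (mutant expansion mixed / mutant expansion alone) as normal and report that the new line is not detectably outcompeted under these conditions.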